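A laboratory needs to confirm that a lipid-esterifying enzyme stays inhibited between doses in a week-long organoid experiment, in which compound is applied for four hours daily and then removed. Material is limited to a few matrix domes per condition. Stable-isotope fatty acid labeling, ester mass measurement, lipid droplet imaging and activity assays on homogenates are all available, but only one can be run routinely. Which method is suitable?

Stable-isotope fatty acid labeling is the best choice, run as a short pulse just before the next dose. It measures esterification in intact cells when inhibition should be weakest. Ester mass and droplets reflect accumulated history, while homogenization dilutes a reversible inhibitor and can make an inhibited enzyme look active.

A practical starting protocol is as follows:

- Add about 100 µM labeled oleate on BSA for the last two hours of the 20-hour drug-free interval. Spike it into the existing medium, since a medium change adds another washout.
- Use one dome per replicate, sampling after the first and last doses if material is tight.
- Include vehicle and a control with compound present throughout the pulse to define full activity and maximal inhibition.
- Remove the matrix in the cold, extract with internal standard, and measure the labeled product by LC-MS. Normalize to labeled phosphatidylcholine to account for uptake and organoid amount, after checking that treatment leaves it unchanged.

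Run a pilot to confirm that one vehicle dome gives a signal at least tenfold above a matrix-only blank. If it does not, pool domes or extend the pulse to four hours.

Labeling near the inhibited control confirms coverage. Labeling at or above vehicle indicates recovery, with any overshoot suggesting that substrate accumulated during the block. In that case, longer or more frequent exposure is needed.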